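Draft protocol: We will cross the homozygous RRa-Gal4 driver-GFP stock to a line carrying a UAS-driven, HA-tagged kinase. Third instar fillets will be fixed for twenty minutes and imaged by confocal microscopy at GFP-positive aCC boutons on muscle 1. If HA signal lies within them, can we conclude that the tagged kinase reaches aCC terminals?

Comments: Using a two-neuron driver in an outcross raises the question of coverage. Unreached cells cause errors when they are counted as treated. Here, a single driver copy can leave RP2 unlabelled in third instars, although two copies reveal it on muscles 2, 9 and 10. Labs report differing results, so RP2 work calls for homozygotes and a labelling check.

This protocol counts no cell as treated on trust. It concerns only aCC, which one copy labels, and every scored bouton shows its own GFP. The conclusion would hold, so keep the cross.

1. Dissect the heterozygous offspring.
2. Stain for GFP and HA, alongside the usual driver-only control.
3. Score HA within aCC boutons on muscle 1.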